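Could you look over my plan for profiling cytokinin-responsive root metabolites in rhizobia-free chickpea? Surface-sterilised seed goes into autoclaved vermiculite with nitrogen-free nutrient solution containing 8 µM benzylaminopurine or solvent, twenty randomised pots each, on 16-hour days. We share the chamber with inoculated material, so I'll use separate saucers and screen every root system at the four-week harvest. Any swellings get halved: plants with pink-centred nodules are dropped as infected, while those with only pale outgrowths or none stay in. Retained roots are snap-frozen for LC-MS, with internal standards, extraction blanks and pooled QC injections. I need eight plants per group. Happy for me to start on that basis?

Twenty pots per group leaves room for losses, and the blanks, internal standards and pooled injections cover the main LC-MS concerns. Four weeks without nitrogen will stress the plants, but both groups share that condition. It also favours nodulation by stray rhizobia, and separate saucers will not stop splash or transfer during handling. Much therefore rests on the harvest screen.

Pink colour suggests leghaemoglobin, which is typical of mature, fixing nodules. Young or ineffective infected nodules can be white, so your rule could retain contaminated plants. Meanwhile, cytokinin can activate nodule development in legumes without bacteria, so benzylaminopurine may produce pseudonodules. Because leghaemoglobin and other red pigments are plant products, even a pink centre would not prove infection in such a structure. You could discard your strongest responders while keeping infected roots.

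These errors need not fall equally on the two groups, since the treatment can alter both swelling and susceptibility to infection. Spare plants would not remove that bias, and dropping every plant with an outgrowth would select against the response you want to measure. Exclusion needs to depend on evidence of the bacteria themselves.

Start growing as planned, but replace the colour rule with a qPCR test for chickpea Mesorhizobium, using a target such as nodC. Freeze every root system with its swellings and test an aliquot of each powder, with inoculated roots as the positive control and extraction blanks as the negative. Exclude positive plants and retain negative ones whatever their colour. If at least eight per group remain, proceed to LC-MS; otherwise, repeat the comparison away from the inoculated material.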